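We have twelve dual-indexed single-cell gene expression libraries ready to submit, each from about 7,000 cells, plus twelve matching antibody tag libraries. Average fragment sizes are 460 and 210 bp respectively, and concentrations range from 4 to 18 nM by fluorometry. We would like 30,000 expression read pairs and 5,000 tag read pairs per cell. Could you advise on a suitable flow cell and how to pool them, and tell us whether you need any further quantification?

You need about 2.94 billion read pairs: 2.52 billion for expression and 0.42 billion for tags across 84,000 cells. A NovaSeq 6000 S2 100-cycle kit, giving roughly 3.3 to 4.1 billion, fits well. Three NovaSeq X 10B lanes are a good alternative if your facility sells individual lanes.

1. Quantify each library by qPCR, since fluorometry also counts DNA that cannot cluster. Check the existing traces for adapter dimers and clean up any affected libraries.
2. Confirm that all 24 index pairs are distinct.
3. Normalise the libraries to a common concentration, such as 3 nM, or lower if qPCR requires it. Make separate expression and tag pools, weighting by cell number where it differs.
4. Combine the pools at 6:1 expression to tag by moles. Shorter fragments cluster more efficiently, so tags may run over target, and about 7:1 helps protect expression depth.
5. Assuming 10x 3' dual-index libraries, request 28 cycles for read 1, 10 for each index and 90 for read 2, with 1% PhiX. Confirm these against your kit, and check the facility's required volume and concentration before diluting.

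If even depth is important, a shallow MiSeq or iSeq run lets you rebalance first. Keep some of each library unpooled for top-ups.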